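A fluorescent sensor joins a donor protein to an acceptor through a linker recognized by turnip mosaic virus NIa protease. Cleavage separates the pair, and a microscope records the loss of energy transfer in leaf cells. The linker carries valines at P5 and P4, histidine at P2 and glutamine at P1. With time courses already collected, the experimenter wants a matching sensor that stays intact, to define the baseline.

Any cut in the linker separates the fluorophores, so the control must resist cleavage in every register. Recognition depends strongly on valine at P4 and a small P1′, while P1 is occasionally flexible. Substituting alanine for glutamine supplies a small residue exactly four positions after the P5 valine. That is the spacing of P4 and P1′, so cleavage may simply move one residue upstream. It follows that you should scan shifted registers and, finding this match, make both P2 and P1 alanine. Because this mechanism is inferred, verify by immunoblot that fragments are absent.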